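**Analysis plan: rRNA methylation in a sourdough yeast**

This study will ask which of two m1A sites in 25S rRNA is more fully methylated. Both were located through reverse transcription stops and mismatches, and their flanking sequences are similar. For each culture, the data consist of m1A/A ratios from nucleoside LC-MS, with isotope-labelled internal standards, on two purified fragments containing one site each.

These ratios arise from digesting each fragment and measuring its nucleosides directly. Had we quantified stops and mismatches, site-dependent silent bypass could have made equally methylated sites look different despite similar flanks. Here, reverse transcription only located the sites, so that bias cannot enter the comparison.

We will therefore calculate occupancy as (m1A/A) times the fragment's adenosine count and compare the sites within each culture. A consistent difference exceeding measurement uncertainty, roughly 10% per value, will be reported as a difference in methylation.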